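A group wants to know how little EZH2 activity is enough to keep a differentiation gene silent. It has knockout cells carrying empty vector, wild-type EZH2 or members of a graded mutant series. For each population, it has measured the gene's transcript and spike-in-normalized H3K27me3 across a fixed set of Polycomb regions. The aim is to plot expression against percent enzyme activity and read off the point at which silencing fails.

The threshold inherits any error in the activity axis, so derive that axis first. Model a rescued population's signal as S = B + aD, where B is background, D is wild type's contribution and a is fractional activity.

Knockout can raise EZH1 protein, and rescue lowers it regardless of catalysis. Empty vector therefore reads B + fD, with fD representing the apparent compensation. Scaling from empty vector to wild type gives

(aD − fD)/(D − fD) = (a − f)/(1 − f).

If f were 0.25, a true threshold of 40% would appear at 20%, making silencing seem to need half the activity it does.

A catalytically dead rescue, such as Y731F with isoform numbering checked, reads B alone. Run it alongside the other arms at matched, near-endogenous expression, and calculate within each replicate

a = (S_mutant − S_dead)/(S_WT − S_dead).

Fit expression against these values. Leave out empty vector and any mutant that fails expression or assembly checks, because their backgrounds may exceed B.

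No general value of f is known, and EZH1's responsibility is inferred from correlation. Blot EZH1 in each arm, and obtain f by scoring empty vector with the last equation.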